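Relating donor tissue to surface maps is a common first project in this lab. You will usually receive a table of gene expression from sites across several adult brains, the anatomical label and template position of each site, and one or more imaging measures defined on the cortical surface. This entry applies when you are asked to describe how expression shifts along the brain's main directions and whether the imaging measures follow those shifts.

Expression gradients in cortex appear to continue through the rest of the brain, where contrasts are stronger. Trimming to cortex first discards that guidance.

1. Retain every structure and normalize them together, so their differences survive.
2. Fit expression to standardized (|x|, y, z) by partial least squares, which favors variation that tracks position.
3. Restrict to cortex only when projecting scores, so the weights reflect brain-wide axes. Regress each imaging measure on those scores within matching parcels.
4. Compare R² with a cortex-trained version, because the gain has not been confirmed across atlases.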